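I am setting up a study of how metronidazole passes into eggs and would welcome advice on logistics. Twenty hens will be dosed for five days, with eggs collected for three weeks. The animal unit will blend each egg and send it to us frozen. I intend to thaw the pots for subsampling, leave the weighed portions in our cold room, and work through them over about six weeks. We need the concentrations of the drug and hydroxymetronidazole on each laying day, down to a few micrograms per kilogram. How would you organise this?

Keep the pots at −20 °C until extraction day, and analyse each within a month of collection. The cold room is the weak point in your plan. After a month at 4 °C, thawed homogenate from dosed hens typically retains less than half of its metronidazole and only about a quarter of its hydroxymetronidazole. Your weakest samples could read as blank, and an internal standard added at extraction cannot restore what has already gone.

First, ask the animal unit to blend, portion and freeze the eggs promptly, dating every pot. Portioning there removes your need to thaw them early.

Second, schedule rolling batches, oldest first. Both analytes are stable for a month in the freezer, but by three months you should expect to be short by about 15% of the parent and 20% of the metabolite.

Third, thaw only what you can extract that day. Those portions can wait briefly on ice.

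Fourth, if longer chilling is unavoidable, test it beforehand. Make several separate homogenates from dosed hens' eggs, unspiked and handled as usual, with low but clearly quantifiable residues. Measure both analytes in triplicate, store aliquots at 4 °C and −20 °C for your longest delay, and measure again against fresh standards. If all agree with their starting values within assay variation, that delay and handling are acceptable. A fall in any chilled batch means freezing on arrival. A fall in the frozen aliquots too means checking the assay and shortening storage. The test detects loss but cannot say whether egg chemistry or spoilage microbes, both unproven explanations, are behind it.

Finally, if a pot does get left in the cold room for weeks, freeze what remains and record its history. Neither an average correction factor nor a more sensitive instrument will recover its laying-day value. Enter a detection as a lower bound and a non-detection as inconclusive.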